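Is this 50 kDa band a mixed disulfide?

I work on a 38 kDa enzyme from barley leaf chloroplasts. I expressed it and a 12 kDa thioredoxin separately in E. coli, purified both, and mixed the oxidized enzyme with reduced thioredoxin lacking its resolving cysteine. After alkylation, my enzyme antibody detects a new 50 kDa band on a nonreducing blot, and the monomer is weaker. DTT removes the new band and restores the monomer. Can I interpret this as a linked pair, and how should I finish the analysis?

Both proteins were purified from E. coli, and that settles the main concern about a band of this size. In total leaf extracts, the Rubisco large subunit runs at 50–55 kDa and can give extra nonspecific signal without reductant, imitating a complex. Your tubes contain no Rubisco, whatever the origin of the genes. The ordinary reading applies, and you very likely have the mixed disulfide that this thioredoxin variant is meant to trap.

You can finish the work in the usual way.

1. Prepare enzyme alone, thioredoxin alone and the mixture under identical conditions. The new band should require both proteins.
2. Stop each reaction with N-ethylmaleimide in excess over all free thiols, so that disulfides cannot rearrange during denaturation.
3. Divide each sample, and heat one half in sample buffer with 50 mM DTT and the other without. Leave empty lanes between the sets, because reductant can diffuse sideways.
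4. Stain one gel with Coomassie. You should see both monomers decline as the 50 kDa species forms, and both recover on reduction.
5. Blot duplicate gels for the enzyme and for thioredoxin. Both antibodies should recognize the new band. Alternatively, excise it, reduce it and run it again to recover the 38 and 12 kDa components.
6. Repeat the reaction with candidate enzyme cysteines changed to serine, or map the linked peptides by mass spectrometry of an unreduced digest. Keep in mind that removing either cysteine of the enzyme's disulfide can prevent trapping.
7. To estimate the yield, measure loss of the enzyme monomer on the stained gel within its linear range, and repeat with independent reactions.

If these results agree, report that the purified proteins form a disulfide-linked complex in vitro. Whether they do so inside barley chloroplasts is a separate question that needs its own experiment.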